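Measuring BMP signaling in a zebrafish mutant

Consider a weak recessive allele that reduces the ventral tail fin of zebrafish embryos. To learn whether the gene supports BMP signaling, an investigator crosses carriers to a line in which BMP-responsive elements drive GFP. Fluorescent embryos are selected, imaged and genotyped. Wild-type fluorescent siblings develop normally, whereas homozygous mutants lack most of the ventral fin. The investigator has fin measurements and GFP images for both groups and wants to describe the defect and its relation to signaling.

Most people would first compare GFP between mutants and siblings, taking the healthy siblings as proof that the transgene is harmless. However, healthy tissue can absorb a small disturbance that pushes weakened tissue past a threshold. A reporter could therefore leave controls untouched while turning a reduced fin into a missing one. How often reporters do this is unknown, so check your own line.

1. Breed four groups: wild type and mutant, each with and without the reporter. Use siblings raised at one temperature, and keep the nonfluorescent embryos. Find out whether the insertion disrupts a gene or adds copies of pathway regulatory DNA.

2. Score every group without using GFP. At a matched stage, record the fraction with a ventral fin and measure its area in bright field.

3. Make the decisive comparison. Subtract mean mutant fin area from mean wild-type area, once for reporter carriers and once for noncarriers. If the two deficits differ beyond sampling error, treat the reporter chromosome as a modifier. The construct, its insertion site or linked variants could be responsible.

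4. Describe the defect from reporter-free mutants, including whether the fin fails to form or merely stays small.

5. Measure signaling in reporter-free embryos by staining for phospho-Smad1/5. If it is unchanged, examine other pathways that pattern the tail, checking any new reporter in the same way.

6. Test growth and death as explanations. Ask whether tail size and mitotic counts track severity and whether blocking apoptosis restores the fin.

7. Confirm the reporter-free phenotype with an independent allele and a rescue construct.

The GFP line is reasonable to use under these conditions if mutants are equally affected with and without it, provided they have room to worsen. Two groups that both lack the fin entirely cannot reveal enhancement by this measure.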